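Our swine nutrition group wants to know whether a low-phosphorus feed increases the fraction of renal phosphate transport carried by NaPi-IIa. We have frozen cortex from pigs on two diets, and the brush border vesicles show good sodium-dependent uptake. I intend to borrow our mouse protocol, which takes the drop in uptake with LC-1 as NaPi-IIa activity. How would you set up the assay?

Add a selective NaPi-IIa inhibitor such as BAY-767, because LC-1 inhibits the whole SLC34 family. Your mouse protocol works because NaPi-IIb and NaPi-IIc contribute almost nothing in mice. In human vesicles, it would overshoot by some 20–40 percentage points, and you cannot assume pigs resemble mice. A dietary rise in NaPi-IIc could pass for a rise in NaPi-IIa.

First, test both compounds against each of the three pig transporters in an expression system, as selectivity may differ between species. Titrate them in vesicles from 1 nM to their 100 µM solubility limit, looking for plateaus, and establish the linear uptake period.

Then give each pig's vesicles vehicle, BAY-767, or LC-1, in triplicate in NaCl and KCl, all with 1% DMSO. Call the respective NaCl-minus-KCl differences V, S, and P. Compare diets using the NaPi-IIa fraction, (V − S)/V. Also report (S − P)/V for NaPi-IIb/c and P/V for non-SLC34 transport.

Confirm that both compounds spare sodium-dependent leucine uptake. If you cannot establish selectivity at your working concentration, leave SLC34 activity undivided.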